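Feeding microbes carbon-13 hexadecane is meant to reveal which ones degrade it, by making their DNA heavy. For unknown reasons, methane-producing cultures can use it weeks later than normal hexadecane, so capable degraders may go undetected at the customary harvest.

Droplet assays ask whether a purified protein condenses after its solubility tag is removed. Weakly interacting variants can take many hours, probably because nucleation is slow, and early images wrongly class them as unable to condense. The common error is judging ability before the slow case has had its turn.

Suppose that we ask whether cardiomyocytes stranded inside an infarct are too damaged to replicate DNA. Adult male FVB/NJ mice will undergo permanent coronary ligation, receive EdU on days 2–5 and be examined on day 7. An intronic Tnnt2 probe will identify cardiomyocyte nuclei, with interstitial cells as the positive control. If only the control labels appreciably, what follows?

The test is timed to suit its positive control, so anything slower will appear to fail. The cases align in pattern, with no shared mechanism implied.

| Fast reference | Slow case | False verdict |
|---|---|---|
| Normal hexadecane | Heavy hexadecane | No degraders |
| Strongly interacting protein | Weak variant | Cannot condense |
| Interstitial cells | Cardiomyocytes | Too damaged to replicate |

It follows only that early synthesis is scarce. Cardiomyocyte labeling peaks at approximately days 12–15, for reasons unknown, and first-week dosing captures a tenth as much or less. Infarct survivors actually label most, though only about 2% of their nuclei do so, versus 0.5% at the border.

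Longer incubation rescues the other assays, but EdU acts briefly, so move the doses themselves. Give 200 µg intraperitoneally daily on days 12–15, harvest on day 17, and score about 1,300 infarct and 5,500 border cardiomyocyte nuclei separately.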